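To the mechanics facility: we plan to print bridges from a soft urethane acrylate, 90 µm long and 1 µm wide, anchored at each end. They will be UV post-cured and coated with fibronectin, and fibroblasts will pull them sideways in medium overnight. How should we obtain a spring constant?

Your bridges will cure with their ends restrained and then work submerged. Restrained material that shrinks becomes taut, adding stiffness that its shape doesn't reveal, and a liquid may change how taut it stays.

That is the suspected reason why slender printed IP-PDMS beams can be six times softer wet than dry, yet still three to eight times stiffer than stress-free models predict. If your resin behaves similarly, a dry test would inflate the fibroblast forces and a calculation would understate them. We can't assume the same factors for a different polymer.

Please send coated bridges printed near the substrate edge. We'll mount them at 90° and push at midspan by AFM, in air and then in liquid, which should show whether immersion matters. Warming and two days in medium barely affect IP-PDMS further, but we'll follow yours overnight at 37°C to check. Use the constant measured in medium, with no rescaling from an untensioned model.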